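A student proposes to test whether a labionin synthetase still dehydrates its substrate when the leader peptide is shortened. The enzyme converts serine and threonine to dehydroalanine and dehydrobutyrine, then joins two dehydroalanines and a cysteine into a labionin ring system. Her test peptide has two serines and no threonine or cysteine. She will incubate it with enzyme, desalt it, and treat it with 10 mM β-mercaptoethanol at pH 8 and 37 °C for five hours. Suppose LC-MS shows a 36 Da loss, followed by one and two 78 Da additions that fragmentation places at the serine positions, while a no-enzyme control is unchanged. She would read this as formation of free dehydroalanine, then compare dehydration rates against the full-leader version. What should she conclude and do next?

A loss of 36 Da fits two dehydrations, and each 78 Da gain fits one mercaptoethanol adding to an alkene. That test reports dehydroalanine provided the double bonds remain available and the treatment does not create them. I want to see whether either condition fails with this enzyme.

My first worry is cyclisation, since forming labionin consumes dehydroalanines without changing the mass. But that reaction begins with attack by a cysteine thiol, and her peptide has none. Could mercaptoethanol substitute, adding to one dehydroalanine and generating an enolate that attacks the other? Desalting may not remove all the enzyme, so I can imagine it. That product would carry only one thiol, however, and she sees a double adduct mapped to both serine positions. The single adduct is most simply incomplete labelling, and even a crosslinked minority formed this way would have started from free dehydroalanines.

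Might five hours at pH 8 generate the alkenes? Ordinary serine should be stable, and the unchanged control agrees. I know these enzymes dehydrate through phosphoserine, which that control would lack, so chemical elimination of phosphate deserves a thought. It normally needs much stronger base, though, and stalled intermediates should appear as 80 Da gains on the starting peptide. Her observed losses followed by additions fit enzymatic elimination far better.

What else could give the label? A mixed disulfide would add 76 Da and require cysteine. Dehydrobutyrine would require threonine. Neither residue is present, and fragmentation has already located the changes.

None of these alternatives holds up, so I am confident in her reading. The enzyme accepts the shortened leader and can convert both serines to free dehydroalanine. That says nothing yet about efficiency or ring formation, but she is claiming neither. She should go ahead with the rate comparison against the same core bearing the full leader, following the water losses over time by LC-MS.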